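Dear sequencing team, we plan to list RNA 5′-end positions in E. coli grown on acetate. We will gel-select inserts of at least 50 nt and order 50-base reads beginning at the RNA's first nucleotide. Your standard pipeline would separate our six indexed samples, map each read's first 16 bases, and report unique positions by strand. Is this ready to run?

Yours is a design in which reads must pass a fixed matching test, and such tests lose real cases whenever one class lacks what they demand. Gel selection can let through many short inserts, whose reads continue into the 3′ adapter. If all 50 bases had to match the genome, those reads would fail, and loci yielding short products could drop off your list.

That loss requires the aligner to judge the far end of the read. Ours sees only the first 16 bases, so a 22-nt insert qualifies as readily as a 90-nt one. Inserts much shorter than the tag couldn't be placed reliably anyway. Please send the libraries as planned.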